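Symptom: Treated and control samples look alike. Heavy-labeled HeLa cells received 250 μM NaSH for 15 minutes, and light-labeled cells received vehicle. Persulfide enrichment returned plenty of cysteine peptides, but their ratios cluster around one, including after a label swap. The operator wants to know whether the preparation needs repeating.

Such data can arise because resting cells already contain persulfides and brief sulfide exposure may add almost none. Repeating the same preparation cannot distinguish this from assay failure. Run vehicle and NaSH beside 200 μM Na₂S₄ for 30 minutes, normalizing to unenriched input. If polysulfide raises most sites while NaSH stays flat, report no detectable induction. If both stay flat, check reagents, enrichment, and normalization. Experience varies between laboratories: 1 to 24 hours of sulfide can increase total persulfidation in other cells, a difference still unexplained. Check total signal in identically treated HeLa cultures too.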